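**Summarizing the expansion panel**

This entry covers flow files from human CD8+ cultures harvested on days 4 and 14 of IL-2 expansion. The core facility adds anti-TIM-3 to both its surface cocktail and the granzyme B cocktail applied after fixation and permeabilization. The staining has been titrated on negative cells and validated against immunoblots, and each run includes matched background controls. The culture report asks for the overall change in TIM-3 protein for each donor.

1. Note when the antibody was added. Staining only intact cells can miss the TIM-3 inside late effectors and turn a rise into an apparent fall. Here the antibody also enters permeabilized cells, so the standard analysis applies.
2. Gate on viable CD8+ singlets, because dead cells and doublets distort intensity.
3. Subtract the matched background from each median, since background can change with culture age.
4. Divide day 14 by day 4 within each donor to preserve pairing, and enter the result as the change in total TIM-3.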